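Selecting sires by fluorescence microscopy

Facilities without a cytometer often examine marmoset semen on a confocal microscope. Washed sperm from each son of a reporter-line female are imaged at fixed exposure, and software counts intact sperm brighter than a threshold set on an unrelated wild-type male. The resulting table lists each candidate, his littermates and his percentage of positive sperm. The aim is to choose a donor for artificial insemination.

An image can confirm that the light comes from a sperm, but it cannot show which genes that sperm contains. A non-carrier born alongside a transgenic sibling can have substantial sperm fluorescence with no transgene detectable in sperm DNA. Marmoset littermates exchange blood stem cells before birth, and the sibling's immune cells may deposit protein on sperm. That explanation is unproven, and the effect itself rests on little evidence, so each donor must be checked directly.

Before consulting the table, perform transgene PCR on two materials. The first is sperm DNA, run with known positives and negatives. The second is a skin fibroblast culture that has been frozen, thawed and grown for a further five days or longer, with a host gene amplified as a control. This treatment depletes the sibling-derived blood cells that make fresh biopsies unreliable.

Accept donors positive in both, and repeat ambiguous tests on purified sperm. Predict transmission from genetics alone: n inherited, unlinked, hemizygous insertions give a carrier fraction of 1 − 0.5^n. Image scores should not be used to rank even confirmed carriers.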